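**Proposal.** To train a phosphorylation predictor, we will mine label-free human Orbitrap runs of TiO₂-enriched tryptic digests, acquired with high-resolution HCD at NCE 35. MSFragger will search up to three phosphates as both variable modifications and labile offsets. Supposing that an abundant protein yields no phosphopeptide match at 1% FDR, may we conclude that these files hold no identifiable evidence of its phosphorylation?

**Review.** This treats a search as exhaustive because it includes every form, even one that the measurement mostly removes. Such candidates add scant evidence and probably lift the passing score, so a broader search can return less.

Here they are the intact-phosphate forms, few of which survive this energy. Some proteins could enter your negative set despite having identifiable phosphopeptide spectra.

At NCE 35, a fully labile search recovers roughly 15% more label-free matches than your hybrid. Please drop the phosphate variable modification, even for multiply phosphorylated peptides, and use offsets of 0, 79.96633, 159.93266 and 239.89899 on S, T and Y. Turn on delta mass localization with a −18.01056 fragment remainder, keep the 1% FDR, and label only proteins still unmatched as "not detected".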